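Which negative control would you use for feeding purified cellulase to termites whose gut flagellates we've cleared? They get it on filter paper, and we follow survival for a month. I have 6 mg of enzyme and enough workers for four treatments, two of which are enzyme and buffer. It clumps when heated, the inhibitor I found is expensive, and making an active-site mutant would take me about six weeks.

I'd use BSA at the same protein mass, in the same buffer. Termites on filter paper are short of nitrogen, so the main alternative to rule out is that your enzyme simply serves as food. BSA tests that without using any of your 6 mg, whereas clumped enzyme would dose unevenly.

My four treatments would be:

1. Defaunated workers get active cellulase.
2. Defaunated workers get buffer, ideally from the enzyme's final dialysis.
3. Defaunated workers get BSA.
4. Workers with intact flagellates get buffer, showing what full rescue would look like.

Aim for five dishes of 20 workers per treatment, balanced across colonies, and treat the dish as the replicate. Changing papers every three days at 100 µg each uses 5 mg, leaving some for activity checks. Dialyse out any glycerol, which could feed them, and weigh the dried papers to check that the groups eat comparably.

Even a little accessible protein can improve survival when digestion is impaired, though it may not in termites. Pilot BSA against buffer if you can. Otherwise, assume it will land halfway between buffer and cellulase, and check that five dishes can detect that smaller gap.

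If cellulase beats both BSA and buffer, its margin over BSA is the benefit beyond extra protein. BSA won't control for contaminants in the prep, so make the mutant if you get a rescue and need to pin it on catalysis.

Also keep a damp enzyme paper without termites for three days and assay it for reducing sugars. If much accumulates, some rescue could come from digestion on the paper before they eat it.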